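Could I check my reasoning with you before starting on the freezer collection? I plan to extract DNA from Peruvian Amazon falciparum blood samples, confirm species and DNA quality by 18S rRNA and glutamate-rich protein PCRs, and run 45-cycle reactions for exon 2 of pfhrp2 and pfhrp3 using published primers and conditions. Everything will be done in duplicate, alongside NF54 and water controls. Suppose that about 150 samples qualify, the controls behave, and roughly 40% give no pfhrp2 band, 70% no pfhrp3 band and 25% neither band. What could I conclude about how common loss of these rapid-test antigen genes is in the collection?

If these frequencies proved wrong despite good controls, the fault would have to be something that silences the pfhrp2 or pfhrp3 reaction in a patient sample while sparing the qualifying PCRs and NF54. Primer-site variation fits, since NF54 only shows that the primers work on NF54. However, most exon 2 diversity lies in the repeats, whereas the standard primers sit in comparatively conserved flanks, and 45 cycles usually overcome a stray mismatch. Explaining these numbers would require common, severely disabling variants in two separate genes. That is far less likely than deletion, which is well established in the Peruvian Amazon.

Scarce or degraded DNA could also cause dropout, and multicopy 18S alone might miss it. Requiring amplification of the single-copy glutamate-rich protein gene, together with duplicate negatives, should confine this to a few borderline samples.

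The reasoning therefore holds. About 40% of qualifying samples lack pfhrp2 exon 2, 70% lack pfhrp3 exon 2 and 25% lack both, each within roughly eight percentage points. The double-negative quarter would be expected to escape HRP2-based tests, while those retaining pfhrp3 may still be detected through cross-reaction. These figures count infections with no detectable copy, since an intact clone can mask a deleted one.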